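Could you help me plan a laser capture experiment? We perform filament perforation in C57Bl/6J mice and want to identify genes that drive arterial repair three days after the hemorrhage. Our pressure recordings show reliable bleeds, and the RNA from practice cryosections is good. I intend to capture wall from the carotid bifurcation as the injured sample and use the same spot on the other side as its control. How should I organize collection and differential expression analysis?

First establish that your injured sample contains the wound. In C57Bl/6 mice, the filament usually seems to leave the internal carotid at its sharp bend just inside the skull. Bifurcation RNA could therefore mostly describe unpunctured wall exposed to blood.

1. Check this in fresh cadavers with your own filament, since the evidence is sparse and strain or filament size probably matters. Push about 2 mm beyond resistance, leave the filament in, and expose the skull base to see where it emerges.
2. For the experiment, sever the artery flush with the inner opening of the carotid canal, under direct vision. Take everything through the bifurcation, including both branch origins, because individual mice differ.
3. Cryosection from the canal end, staining guide sections until you find a breach with intact vessel on either side. If it is missing or meets the cut edge, inspect the stump in the bone.
4. Capture around the confirmed breach, and take the control at the matching contralateral level.
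5. Analyze expression as pairs within mice, and report any animals without a located wound.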